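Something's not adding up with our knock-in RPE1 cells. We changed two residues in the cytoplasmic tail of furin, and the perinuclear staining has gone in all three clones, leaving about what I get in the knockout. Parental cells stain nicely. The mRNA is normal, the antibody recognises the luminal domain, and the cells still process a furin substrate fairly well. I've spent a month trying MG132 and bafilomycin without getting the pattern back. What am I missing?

My best bet is that the furin is still there but has left the TGN. Its tail controls endocytosis and retrieval, so mutations can spread it over the surface and endosomes, too thinly to see above background. That fits the continued substrate processing, and blocking degradation wouldn't restore a sorting signal. Check whether your residues affect the tyrosine motif, the acidic cluster or its CK2 sites.

Start by blotting lysates and concentrated, overnight serum-free medium from parental, knock-in and knockout cells. The result separates the main possibilities:

- Normal cellular furin points to redistribution. Stain live cells on ice for surface protein, then feed the luminal antibody at 37°C for 15 to 30 minutes, chase for 30 to 60, and co-stain for TGN46 and EEA1. A surface rim suggests poor endocytosis, while scattered puncta suggest failed retrieval. Flow cytometry or surface biotinylation will detect signal too thin to image.
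- Less in the cells and more of a shorter form in the medium points to shedding. Furin is naturally cleaved to release its luminal domain, which takes your epitope with it, and poor TGN retention can increase this. Neither inhibitor would bring that protein back.
- Low levels in both make degradation worth revisiting, but judge rescue by blot or cycloheximide chase. Bafilomycin itself disrupts endosome-to-TGN traffic, so it could rescue the protein without restoring the pattern. Also sequence the full cDNA, if you haven't, since normal mRNA levels can hide an unintended edit or splice change.

Run the knockout in your substrate assay too. Other proprotein convertases cleave many furin substrates, so processing only shows that your mutant is active if the knockout does clearly worse.

If endogenous furin is too scarce to follow, express wild-type and mutant at low levels in the knockout, with a luminal tag placed after the propeptide cleavage site. I'd pause the inhibitors, as the lost staining may well be your phenotype.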